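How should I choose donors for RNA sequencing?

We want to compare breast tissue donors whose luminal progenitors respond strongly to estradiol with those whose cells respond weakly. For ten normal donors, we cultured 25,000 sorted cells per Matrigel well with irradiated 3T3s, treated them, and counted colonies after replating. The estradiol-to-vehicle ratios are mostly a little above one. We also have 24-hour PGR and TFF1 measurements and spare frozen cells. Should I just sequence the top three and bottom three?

Remeasure the responses in dense, fibroblast-free gels before choosing anyone. Irradiated 3T3s can almost double progenitor frequency without hormone, leaving little of estradiol's own roughly twofold effect visible. Your ranking could therefore mostly reflect noise or sensitivity to fibroblasts.

1. Preculture for three days, sort, and determine each donor's starting colony frequency.
2. Set 50 µL of growth factor-reduced, phenol red-free Matrigel in each well of a 96-well plate. Add 50,000 progenitors alone. They should persist at that density, whereas your present density would need a survival pilot.
3. Grow for seven days in phenol red-free SF7 containing 100 µg/mL bovine pituitary extract.
4. Withdraw the extract and give seven days of ethanol, 10 nM estradiol, 500 nM fulvestrant, or both drugs. Refeeding every two to three days is a reasonable, untested schedule.
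5. Dissociate and run matching colony assays on feeders. Divide colonies by epithelial cells plated, then calculate each donor's estradiol-to-vehicle ratio. For absolute expansion, divide final frequency times cells recovered by the product of starting frequency and cells seeded.
6. Trust a ratio when vehicle remains near input and fulvestrant blocks any increase. Values below vehicle may reflect estrogen in the matrix, so inspect viability and the fulvestrant-only arm.
7. Move spare established gels into phenol red-free medium with 5% charcoal-stripped serum for 48 hours, then give estradiol or vehicle for 24 hours. Read PGR, GREB1, H19 and ESR1 as a panel, and consider sampling on the seventh treatment day. PGR is normally induced, but this varies among labs, so flat PGR and TFF1 cannot alone define a nonresponder.

The masking rests on few replicates, density may contribute, and results elsewhere are mixed. Check it in a few donors by duplicating all arms with 200,000 feeders while holding progenitors at 50,000. Select for sequencing only donors whose feeder-free responses differ reproducibly.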